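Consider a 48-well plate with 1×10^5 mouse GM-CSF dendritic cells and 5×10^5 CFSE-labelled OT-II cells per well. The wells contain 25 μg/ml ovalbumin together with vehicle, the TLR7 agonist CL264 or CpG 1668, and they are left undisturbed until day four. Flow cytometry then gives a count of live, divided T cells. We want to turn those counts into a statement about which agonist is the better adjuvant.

As a rough model, write the count as R = B × A × S. Here B is the antigen-only response, A is the agonist's stimulation, and S is the fraction remaining after agonist-induced suppression. The obvious ratio, R/B, gives A × S, which can fall below one despite strong stimulation.

Isolating A requires bringing S towards one. These agonists induce both nitric oxide and prostaglandin E2, and either can keep S small. Inhibiting nitric oxide synthase alone therefore changes little, and cyclooxygenase must also be blocked.

Four arms follow, all dosed at setup: solvent, 40 μM L-NMMA, 10 μM indomethacin, and both. Since inhibitors raise B, each arm needs its own baseline:

A ≈ R(both)/B(both)

A × S = R(solvent)/B(solvent)

Measure nitrite and prostaglandin E2 to verify blockade and quantify uninhibited output.

Nothing in this derivation makes A the true adjuvant ranking. Weaker suppression and lower mediator output may track expansion in mice better, though that correlation is sparsely supported. Report both ratios, then test the order around eleven days after immunisation.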